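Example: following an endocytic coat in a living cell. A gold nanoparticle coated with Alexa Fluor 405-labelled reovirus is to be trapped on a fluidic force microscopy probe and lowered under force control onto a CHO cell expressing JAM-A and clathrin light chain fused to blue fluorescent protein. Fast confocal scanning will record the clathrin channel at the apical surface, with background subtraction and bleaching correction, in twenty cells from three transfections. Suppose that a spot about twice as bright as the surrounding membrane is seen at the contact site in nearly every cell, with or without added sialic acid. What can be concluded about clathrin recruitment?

A bright spot at the contact site is what a gathering clathrin coat would look like, so the first question is whether anything else at that position emits in the same channel. Here something does. Alexa Fluor 405 absorbs maximally near 400 nm and emits around 420 nm, with a tail extending well into the blue. Blue fluorescent proteins are excited by the same 405 nm laser and emit around 445–460 nm. An ordinary blue detection channel will collect both.

The overlap is unlikely to be a minor contribution. The particle carries multiple virions, each bearing many dye molecules, and the probe holds them exactly where recruitment is being scored. Gold may quench the dye closest to its surface, but reovirus is roughly 80 nm across, so much of the label lies beyond efficient quenching. The particle alone could readily double the local signal over a dim membrane.

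Background subtraction removes diffuse signal and bleaching correction adjusts for fading, but neither identifies which fluorophore produced a spot. Twenty cells from three transfections simply reproduce the same overlap. A spot in nearly every cell, regardless of sialic acid, is also just what light from the particle would give. Real recruitment might build over tens of seconds after contact, but the presence of a spot does not establish that, and movement of the particle into focus could also produce a rise.

Imaging the same particle on cells lacking the blue fusion would reveal its contribution. The better experiment uses well-separated labels, such as mCherry-clathrin with the present virus, along with single-label controls and a virus-free particle pressed on at the same force.

As designed, the experiment supports no conclusion about clathrin recruitment or its dependence on sialic acid, because the spot may be the labelled virus itself.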